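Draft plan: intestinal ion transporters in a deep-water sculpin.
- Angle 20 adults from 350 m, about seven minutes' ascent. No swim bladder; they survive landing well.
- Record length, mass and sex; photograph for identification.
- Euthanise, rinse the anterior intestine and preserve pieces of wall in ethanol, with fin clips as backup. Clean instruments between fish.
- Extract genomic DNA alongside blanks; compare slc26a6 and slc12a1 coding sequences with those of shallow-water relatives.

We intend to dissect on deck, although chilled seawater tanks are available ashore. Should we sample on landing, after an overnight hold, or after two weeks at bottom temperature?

A fish brought up from 350 m loses about 35 atmospheres of pressure in those seven minutes, struggles on the line and may pass through much warmer water. Even without a swim bladder to expand, it could arrive with disturbed ion balance and changing gene expression. That would make the timing a difficult choice if you were measuring transporter transcripts or activity.

Your measurement, though, is the coding sequence in genomic DNA. The slc26a6 and slc12a1 alleles a sculpin carries on deck are the ones it carried on the bottom, and they will be the same after a night or a fortnight in a tank. Stress can alter transcription, splicing or methylation, but none of those changes the sequence you will compare with the shallow-water relatives. There is therefore nothing for a recovery period to restore.

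What could affect the result is the quality and identity of the DNA. Intestine degrades quickly after death, but you are euthanising live fish and putting pieces of wall into ethanol, with fin clips available if an extraction is poor. Gut contents could contribute prey DNA, which might seem a reason to let the fish empty overnight. However, rinsed wall will be overwhelmingly host tissue, a cold fish may not clear its gut in a night anyway, and the fin clips provide the same genome away from the food. Cleaning the instruments addresses carryover between fish, the blanks will reveal contamination during extraction, and the photographs tie each sequence to an identifiable specimen.

Holding would meanwhile add transport, husbandry and further stress for the animals, along with some risk of losing fish and finding their tissues hours after death. Their good survival on landing makes holding feasible, but gives you no scientific reason to do it.

Sample on landing, and dissect on deck as you have planned.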